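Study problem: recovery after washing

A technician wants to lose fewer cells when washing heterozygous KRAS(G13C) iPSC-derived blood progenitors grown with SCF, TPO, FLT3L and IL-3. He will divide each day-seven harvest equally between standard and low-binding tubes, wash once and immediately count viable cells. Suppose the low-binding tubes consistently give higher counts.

1. When does IL-3 complicate such counts?

It matters when ranking genotypes. These mutants cycle more and die less than isogenic wild type in SCF/FLT3L, but yield fewer cells than wild type with IL-3. Labs' results differ, so such rankings need checking in both media.

2. Does that apply here?

No. Both tubes receive the same harvest after growth has finished, so they share their genotype, progenitor mix and cytokine history.

3. What should he do?

He should calculate recovery as viable cells recovered divided by viable cells loaded, and adopt the low-binding tubes.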